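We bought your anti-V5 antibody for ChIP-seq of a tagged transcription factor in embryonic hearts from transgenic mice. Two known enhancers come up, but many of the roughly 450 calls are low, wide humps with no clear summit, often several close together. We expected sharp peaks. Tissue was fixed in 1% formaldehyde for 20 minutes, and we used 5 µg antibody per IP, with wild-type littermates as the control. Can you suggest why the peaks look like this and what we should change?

The likeliest explanation is weak specific enrichment, which leaves background from open, highly transcribed chromatin making up many of your calls. The two enhancers suggest that the IP is working at strong sites.

- Check for background first. Humps that also appear in the wild-type IP, cover active cardiac genes and lack the motif are probably nonspecific. Call narrow peaks against that control at comparable depth. Next time, pool more hearts and compare 1, 2 and 5 µg antibody, since excess antibody on scarce chromatin adds background.

- If the transgene is a BAC or similar large clone, check whether the clustered humps lie within its source interval. Extra copies, which wild-type littermates lack, raise coverage there and can mimic binding. Exclude calls in that interval, restoring only those with independent support, such as a strong motif at a distinct summit.

- Long fragments can also blur summits, and 20 minutes of fixation makes shearing harder. Suspect this if even the known enhancers look wide. Run decrosslinked input on a gel, and if much exceeds 500 bp, try 10 minutes of fixation and isolate nuclei before shearing to 200 to 500 bp.

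- Some humps may be real, indirect binding across enhancer clusters, particularly if they are reproducible, absent from wild type and outside the transgene's source interval. In that case, try 2 mM DSG for 30 minutes before formaldehyde.

Before sequencing again, compare conditions by qPCR at both enhancers, two humps and a negative region, choosing the best transgenic to wild-type ratio at the enhancers. If enrichment stays low, confirm recovery of the tagged protein by IP and western blot, then consider CUT&RUN, which needs far less tissue.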